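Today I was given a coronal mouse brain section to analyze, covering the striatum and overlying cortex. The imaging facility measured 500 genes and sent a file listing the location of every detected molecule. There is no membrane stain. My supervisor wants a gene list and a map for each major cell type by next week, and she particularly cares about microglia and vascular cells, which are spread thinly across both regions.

The usual move would be to imitate cells with 10 µm bins, but those mostly catch sparse fragments, and independent component analysis may then hand me lone genes as sources. I can afford mixed bins, since separating mixtures is what the analysis does. I expect about 40 µm to retain microglia and vessels as multigene signatures.

To confirm that, I will bin at 10, 20, 30, 40, 60 and 90 µm, requiring five transcripts per bin. Each full gene matrix goes through sctransform and FastICA with roughly 100 components. I will flip components whose most extreme weight is negative and require kurtosis above 3. I must not choose the width by kurtosis, which rewards tiny bins.

Instead, I will count contributors, meaning genes for which |loading − mean| / standard deviation reaches 3 within a component. Plotting the proportions with one contributor and with up to three should reveal where signatures fall apart. I will work comfortably above that width, keeping cortical layers distinguishable, check each cell type for several matching markers, and draw its map from component weights.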